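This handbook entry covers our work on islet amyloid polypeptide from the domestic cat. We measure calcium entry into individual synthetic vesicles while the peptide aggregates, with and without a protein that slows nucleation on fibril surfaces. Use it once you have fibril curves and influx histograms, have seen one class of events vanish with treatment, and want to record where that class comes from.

1. Leave the origin unassigned, because loss beyond the kinetic prediction may mean that primary oligomers were neutralised. Secondary products may decline only partly.
2. Time each class separately, since rising well before fibril mass suggests primary formation.
3. Add about 2% seeds, which bypass primary nucleation and favour secondary products.
4. Use an unrelated secondary-nucleation inhibitor, because it is unlikely to share the neutralising effect.
5. Treat preformed aggregates with your original inhibitor to expose neutralisation.
6. Require agreement among these checks, because their support comes from Aβ42 and may not transfer.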